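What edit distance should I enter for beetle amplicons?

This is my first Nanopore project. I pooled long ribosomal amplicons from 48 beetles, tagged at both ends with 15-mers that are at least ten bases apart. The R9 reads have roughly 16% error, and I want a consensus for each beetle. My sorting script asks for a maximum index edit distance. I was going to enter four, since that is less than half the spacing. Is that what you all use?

Best answer: Enter two, and require both indexes. Your arithmetic assumes correctly located tags with few errors, which these reads often violate. Four can mix beetles and multiply consensus error roughly tenfold, despite polishing.

Aim for 100 or more filtered reads each. Below 30, try three edits, then resequence if still short. Subsample your deepest specimens and compare with independent sequences to see where accuracy plateaus.

These thresholds aren't widely tested, so try several settings and stay below the one where the share of wrong-species reads jumps.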